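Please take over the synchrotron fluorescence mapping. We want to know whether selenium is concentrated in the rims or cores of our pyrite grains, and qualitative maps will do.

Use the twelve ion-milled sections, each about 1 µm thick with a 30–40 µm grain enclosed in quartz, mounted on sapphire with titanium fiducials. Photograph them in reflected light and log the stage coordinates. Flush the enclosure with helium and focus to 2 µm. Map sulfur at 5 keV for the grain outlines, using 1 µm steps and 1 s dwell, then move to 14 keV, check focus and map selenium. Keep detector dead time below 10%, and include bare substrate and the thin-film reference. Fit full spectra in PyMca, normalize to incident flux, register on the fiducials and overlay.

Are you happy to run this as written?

Overlaying sulfur and selenium only works if both maps sample the same material. In a thick polished block they would not, because soft sulfur fluorescence escapes from just the top few micrometres while selenium emerges from tens of micrometres down. Buried pyrite could then masquerade as a selenium rim. These sections are about 1 µm thick, though, against my rough estimate of 3 µm for the sulfur attenuation length, so both signals represent the full thickness. Ion milling may leave some relief, but the sulfur and iron signals would expose substantial thinning at the edges.

I next wonder whether the fiducials will appear at both energies. The titanium edge lies near 4.97 keV, so 5 keV excites it, as does 14 keV. Registration can therefore correct beam movement after the energy change, and focus is already being rechecked. A 2 µm beam gives roughly fifteen to twenty resolution elements across each grain, enough to distinguish rim from core.

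Could something imitate selenium at 11.2 keV? Iron pile-up falls near 12.8 keV and above, and the dead-time limit restrains it. Any arsenic or lead contributes neighbouring lines that full-spectrum fitting should separate. Sapphire and quartz can diffract into the detector, but those peaks sit at the incident energy, while the bare substrate reveals background contaminants. Thin sections give fewer selenium counts, although weak signal would show up as noisy maps rather than convincing false zoning.

Beam damage also seems unlikely to move selenium, since pyrite is robust, helium limits oxidation, and sapphire conducts heat well. As for time, a 50 µm square takes roughly forty minutes per energy, making about seventeen hours for all twelve sections before overheads, which is a practical run.

Yes, I am happy to run this as written. I am fairly confident that the risk of a false rim or core pattern is low, chiefly because the sections are thin enough for both maps to describe the same volume.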